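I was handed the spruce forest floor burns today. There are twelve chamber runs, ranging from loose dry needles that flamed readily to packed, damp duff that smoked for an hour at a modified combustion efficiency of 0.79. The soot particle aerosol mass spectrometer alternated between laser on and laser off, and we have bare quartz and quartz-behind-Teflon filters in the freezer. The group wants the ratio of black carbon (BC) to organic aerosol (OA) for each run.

The duff decides how I process these. If I add up every carbon cluster, its BC could come out about ten times too high, probably because the laser chars organics. Stopping at C₅⁺ won't rescue it, since that ion carries the largest share of the excess. I'll count only C₁⁺–C₄⁺, in all twelve runs.

I'll still fit through C₂₅⁺, separating C₅⁺ from C₂H₄O₂⁺, and I'll constrain C₁⁺ from C₃⁺ with our calibrant's ratio. With signals in nitrate-equivalent mass, BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). CE is collection efficiency, and the relative ionization efficiency, RIE, needs recalculating for those four ions. OA must come from the same laser-on periods, because laser-off OA runs lower.

Then I'll plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Values near 0.9 with strong C₅⁺ would point to the artifact.

Support for this cutoff is limited, so the filters should go for thermal-optical elemental and organic carbon (EC and OC). I'll subtract the backup quartz OC and compare my ratios with EC/(1.8 × OC).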